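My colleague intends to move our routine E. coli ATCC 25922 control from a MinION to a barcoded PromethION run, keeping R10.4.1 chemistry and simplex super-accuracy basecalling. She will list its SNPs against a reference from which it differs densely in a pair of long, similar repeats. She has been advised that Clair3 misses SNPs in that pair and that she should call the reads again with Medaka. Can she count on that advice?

Yes. Medaka recovers the variants that Clair3 and most other callers miss in this repeat pair. The loss amounts to dozens of differences, enough to make the control look misleadingly close to its reference. The PromethION will give her the same kind of reads, and its yield is no reason to skip the step, because the SNPs go missing even at high depth. A few correct Clair3 calls inside the pair should not reassure her either, since those occur alongside the missed sites.

She should run Medaka on the control's reads against the same reference, choosing the model that matches her basecaller. Her Clair3 calls in single-copy sequence can stand.

The plan needs one further step if her report will describe any other repeat as identical to the reference. She must confirm that ample primary alignments reaching well into unique flanks cover that entire copy and match as cleanly as single-copy reads do, leaving it unresolved otherwise.

For the known pair, she should add Medaka to the routine and report the SNPs it recovers.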